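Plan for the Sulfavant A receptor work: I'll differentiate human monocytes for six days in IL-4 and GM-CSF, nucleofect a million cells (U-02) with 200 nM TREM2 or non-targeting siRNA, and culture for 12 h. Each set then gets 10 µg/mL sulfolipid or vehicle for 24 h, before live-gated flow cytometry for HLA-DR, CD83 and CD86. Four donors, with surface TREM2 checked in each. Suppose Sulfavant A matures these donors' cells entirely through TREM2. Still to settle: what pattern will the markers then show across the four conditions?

The pattern depends on whether the cells still have room to mature after nucleofection, and on how much TREM2 remains when the lipid arrives.

In a typical 100 µL cuvette, 200 nM siRNA is 20 pmol, or roughly ten million duplexes offered per cell. That is ample for silencing, and the RNA and pulse could raise CD86 and HLA-DR somewhat. Both sets get that treatment, though, and each has its own vehicle baseline. To hide the response, it would have to push the cells close to full maturation. A modest rise is much likelier with short synthetic duplexes, leaving severalfold headroom, especially in CD83. Low CD83 in your vehicle wells will confirm that.

Twelve hours would be too short to deplete a stable receptor, but surface TREM2 is continually shed and replaced, on a scale of roughly hours or less. Allowing around four to eight hours for the message to fall, surface protein should be substantially down by dosing and keep falling during treatment. Meanwhile, 10 µg/mL sulfolipid is roughly 12 µM, a vast excess over receptor, so whatever TREM2 remains can still signal. A plausible 50–80% knockdown should therefore blunt the response, though not necessarily in proportion. Make your TREM2 check at 12 h, since staining only at harvest could overstate the depletion at dosing.

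On your supposition, non-targeting siRNA with vehicle should give a largely immature baseline, with low CD83 and moderate HLA-DR and CD86. Non-targeting siRNA with Sulfavant A should raise all three. TREM2 siRNA with vehicle should resemble the first baseline, and TREM2 siRNA with Sulfavant A should show a clearly smaller rise, approaching its own baseline in the donors with the best knockdown. Some residual response is compatible with complete dependence on TREM2.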